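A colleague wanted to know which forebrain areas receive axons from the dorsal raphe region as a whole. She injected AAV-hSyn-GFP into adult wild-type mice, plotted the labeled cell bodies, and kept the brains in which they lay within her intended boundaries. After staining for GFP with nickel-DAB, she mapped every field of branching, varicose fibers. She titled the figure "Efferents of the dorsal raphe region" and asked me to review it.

Mapping every GFP terminal field is the usual approach, and its weakness is that GFP does not establish which transmitter an axon uses. That matters when a Cre-dependent virus is used to claim a specifically serotonergic projection. Such vectors can leak into neighboring neurons, so the axons in each field must then be confirmed by staining for serotonin and its transporter.

Here, however, she used a general neuronal reporter in wild-type mice to ask about the output of a whole region. Axons from GABA, glutamate and dopamine neurons belong in that answer alongside the serotonergic ones. Filtering by serotonin markers would throw away projections she meant to include.

Her analysis should go ahead as it stands. She defined the source by labeled cell bodies, which accounts for viral spread, and she used fiber shape to distinguish likely terminal fields from smooth axons in transit. Nickel-DAB is well suited to showing faint fibers, and her title claims only what the experiment supports. I recommended keeping the figure without further staining.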